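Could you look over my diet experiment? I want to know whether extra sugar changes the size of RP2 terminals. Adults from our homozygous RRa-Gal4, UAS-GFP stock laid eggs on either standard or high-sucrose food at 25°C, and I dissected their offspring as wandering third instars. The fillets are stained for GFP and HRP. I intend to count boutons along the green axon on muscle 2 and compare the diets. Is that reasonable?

Whether RRa-Gal4 reveals RP2 in a third instar depends on how many driver-GFP chromosomes the animal carries. A single copy generally shows just aCC on muscle 1, while a pair adds RP2 on muscles 2, 9 and 10. That causes trouble when the stock is mated to a wild-type or UAS line. Your larvae have both parents from the homozygous stock, so they already carry two copies on either food. Go ahead as planned.

1. Code the slides so that you do not know the diet.
2. Choose the same abdominal segments in every animal, and note how often muscle 2 has a green terminal. Experience with this driver varies between labs, so it is worth confirming the pattern as you image.
3. Count only boutons continuous with the labeled RP2 axon, since HRP also stains the muscle's other inputs.
4. Measure muscle area, because diet can alter growth.
5. Average within each larva and compare diets, allowing for differences between vials.

You need no additional crosses, and the slides you have suit the question.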